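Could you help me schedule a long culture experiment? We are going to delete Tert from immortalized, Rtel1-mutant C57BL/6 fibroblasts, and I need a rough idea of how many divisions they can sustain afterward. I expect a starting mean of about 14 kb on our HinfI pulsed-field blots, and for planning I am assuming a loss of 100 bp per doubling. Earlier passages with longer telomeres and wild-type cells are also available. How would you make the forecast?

The usual calculation divides the blot length by the loss rate, giving 140 doublings, but it counts the entire fragment as repeats. In cells like yours, the blot mean can be roughly 10 kb higher than the sequenced median, most likely because some fragments carry long subtelomeric stretches lacking HinfI sites. Your forecast could be several times too long.

1. Measure the starting repeats by NanoTelSeq long-read sequencing. This step matters most. Provide 10–20 µg of high-molecular-weight DNA, or 1–10 µg for each multiplexed sample.

2. List the reads from longest to shortest, keeping those whose length is greater than the running median telomere length plus 100 nucleotides. This limits bias from truncation.

3. Divide the sequenced median by your assumed loss rate for a rough planning horizon. The method's absolute accuracy has yet to be settled with known-length standards. Inspect the shortest tracts too, since pulsed-field gels miss very short telomeres and these may halt growth well before the median runs out.

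4. To gauge your blot's bias, put equal amounts of HinfI-digested wild-type, early-passage and current DNA on one pulsed-field gel. Regress mean fragment length on denatured telomeric signal and read the intercept at zero signal. Expect about 10–15 kb.

5. Run that gel again, and examine the shortest sample by constant-field electrophoresis. Disregard the intercept if it changes greatly or many small fragments were missed.

6. After deletion, use blots to follow substantial shortening and update your assumed rate.

Subtracting a steady intercept is a reasonable first try for samples with much longer fragments, though it is unproven as a way to obtain repeat length. At 14 kb, your line is likely to sit so near the intercept that subtraction could leave almost nothing, even with repeats still present. Build the schedule on the sequenced lengths, and begin watching for arrest well ahead of the calculated date.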